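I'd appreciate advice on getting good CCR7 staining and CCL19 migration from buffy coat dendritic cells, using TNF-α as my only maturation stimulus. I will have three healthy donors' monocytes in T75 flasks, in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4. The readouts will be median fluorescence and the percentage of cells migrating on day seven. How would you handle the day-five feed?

Most people would replace half the medium, top up both cytokines and add TNF-α. That keeps IL-4 around, which impairs maturation and costs up to nearly half of CCL19-specific migration. Dropping it gives you double to triple the surface CCR7.

Empty each flask, pellet the cells and discard all the supernatant. Wash well with RPMI to limit carryover. Then resuspend in fresh RPMI with 10% fetal calf serum, add 1000 U/mL GM-CSF and 20 ng/mL TNF-α as the only cytokines, and incubate for 48 hours.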